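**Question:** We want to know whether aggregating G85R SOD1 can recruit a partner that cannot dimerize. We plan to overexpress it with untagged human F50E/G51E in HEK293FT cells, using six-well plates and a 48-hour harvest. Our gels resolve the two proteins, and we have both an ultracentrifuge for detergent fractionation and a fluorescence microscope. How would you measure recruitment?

**Best answer:** Telling two SOD1 variants apart is the usual headache, but your gels take care of that. Think instead about using a deliberately altered protein as a passive bystander. Removing a binding surface may also remove support, and a partner that becomes insoluble unaided looks just like one that has been captured.

Your monomer does become insoluble, although lost dimer stabilization is only a plausible explanation. It folds almost normally when purified, yet after 48 hours of overexpression in these cells it pellets about as heavily as the disease mutant A4V. Scoring its pellet band as recruitment would credit G85R with something that happens anyway.

Start by fractionating the monomer alone, beside wild-type and A4V standards, and divide pellet signal by supernatant signal. With a high baseline, compare that index with and without G85R at 24 and 48 hours. A change shows influence, but doesn't prove shared aggregates.

For association, express fluorescent fusions, treat with 0.1% saponin for 30 minutes before fixing, and look for monomer retained in mutant inclusions. Express each fusion alone, swap the tags, and regard any tag-dependent result as inconclusive. The human monomer fusion alone should wash out, but don't take that as permission to trust the pellet assay.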